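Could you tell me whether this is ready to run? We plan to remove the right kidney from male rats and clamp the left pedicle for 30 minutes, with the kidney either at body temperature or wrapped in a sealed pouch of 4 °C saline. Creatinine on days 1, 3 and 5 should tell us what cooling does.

Cold saline and a clamped kidney make me ask whether cooling also changes what bathes the cells. Replacing a tissue's own buffered fluid as its ion pumps fail can injure it, probably through swelling. That is how a cold saline flush may leave a rat kidney worse off than 30 minutes of warm clamping. Labs disagree on this, so anyone flushing should check against unflushed kidneys.

Your saline, though, stays in its pouch. Both groups keep their blood, and they differ in temperature alone. Go ahead as planned, with the usual shams and baseline samples, and confirm that the warm group is recovering by day 3.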